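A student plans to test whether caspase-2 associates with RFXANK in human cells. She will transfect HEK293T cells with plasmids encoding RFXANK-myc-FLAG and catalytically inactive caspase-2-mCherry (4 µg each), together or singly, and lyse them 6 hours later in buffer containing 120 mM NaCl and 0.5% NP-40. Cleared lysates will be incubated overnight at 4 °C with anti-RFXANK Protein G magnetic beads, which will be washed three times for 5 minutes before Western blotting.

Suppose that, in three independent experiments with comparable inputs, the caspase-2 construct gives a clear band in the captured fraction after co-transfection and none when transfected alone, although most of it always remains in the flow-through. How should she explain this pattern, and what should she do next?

The comparison I care most about is the caspase-2 construct with and without added RFXANK. If mCherry or caspase-2 simply stuck to the antibody or beads, I would expect a band after single transfection too, since the inputs are comparable. There is none, so capture depends on RFXANK. Any endogenous RFXANK is probably too scarce to bring down a visible amount.

Could RFXANK be binding the mCherry portion? That control doesn't formally exclude it. However, mCherry is a soluble, monomeric protein with no particular reason to bind RFXANK, and it would have to hold on through detergent lysis and three washes to give a clear band. I think binding through caspase-2 is considerably likelier.

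I also wonder whether the proteins meet only after lysis, given overexpression and an overnight incubation. Six hours of expression limits their accumulation, and association in the lysate would still reflect an ability to form a complex. This limits what she can say about where the complex forms, without undoing the result.

The large amount in the flow-through doesn't trouble me. RFXANK or antibody may be limiting, only some of the caspase-2 may be available to bind, and complexes need not be very tight. Recovering a minority of a partner is normal in co-immunoprecipitation, and that fraction measures neither affinity nor occupancy in cells.

She should report that catalytically inactive caspase-2 co-immunoprecipitates with RFXANK when both are expressed in HEK293T cells, supporting an association that may be direct or bridged and does not require the construct's protease activity. Next I would do the reciprocal pull-down, including mCherry alone with RFXANK as a routine tag control, and then try co-immunoprecipitating the endogenous proteins against an isotype control. Proximity ligation could then show whether, and where, they meet within cells.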